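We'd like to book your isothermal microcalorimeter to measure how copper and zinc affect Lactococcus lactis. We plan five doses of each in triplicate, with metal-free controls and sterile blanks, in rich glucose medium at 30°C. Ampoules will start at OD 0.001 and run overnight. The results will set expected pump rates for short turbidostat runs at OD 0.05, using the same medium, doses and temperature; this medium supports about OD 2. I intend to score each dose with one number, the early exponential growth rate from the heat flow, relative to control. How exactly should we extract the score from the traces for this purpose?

What do the cells do to the medium overnight? They make lactic acid, which lowers the pH and changes how both metals are bound. They also use up oxygen and can reduce copper to its more toxic cuprous form. The same added dose may therefore act differently as the culture thickens.

Does that undermine your score? It would worry me for a dense culture. But OD 0.05 is only 2.5% of your final yield, and the turbidostat keeps supplying fresh medium. Cells there should have altered their surroundings about as much as a batch passing through the same density. Short runs also leave little time for resistant mutants or wall growth. Oxygen could differ with vigorous aeration, but I expect a small mismatch under ordinary gentle mixing.

Will that stage be visible? Reaching OD 0.05 takes between five and six doublings, so several hours. The insertion disturbance should be over, and the signal should be well above baseline. Could metal stress inflate the heat per cell? Yes, but a constant factor drops out of a logarithmic slope.

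How do I locate the window without OD readings? I would use accumulated heat, since clock time shifts with lag and dose. If the control's total heat corresponds to about OD 2, then 1% to 4% of it spans roughly OD 0.02 to 0.08. That is approximate, but close enough.

I am fairly confident that your single score will serve. Subtract the matching sterile blank and discard the equilibration period. Fit the natural log of heat flow against time between those two heat thresholds, using the control's values for every ampoule. Divide each slope by the mean control slope and average the triplicates. Report traces that never reach the window as too slow to score. The expected pump rate is the score times the control's growth rate times the vessel's working volume.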